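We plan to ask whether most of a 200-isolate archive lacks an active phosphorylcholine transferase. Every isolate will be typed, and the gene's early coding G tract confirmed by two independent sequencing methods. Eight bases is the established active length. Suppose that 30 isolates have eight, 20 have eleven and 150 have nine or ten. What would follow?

Miscounting a single-base run is the familiar worry, but independent confirmation addresses it.

The design also lets a precondition represent a function, which inflates success wherever something later fails. A fluorescent reporter, for example, can mark edited cells that lack the intended protein. Likewise, an in-frame eleven-base tract adds a glycine that leaves one transferase without detectable activity, so these 20 isolates may well be inactive.

To mislead us, however, that error must be able to reverse the answer. The 150 frameshifted isolates already make up 75% of the archive, and inactive eleven-base alleles would only raise that to 85%. Score the frameshifts as usual and conclude, without further testing, that at least three quarters are predicted to lack the active enzyme.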